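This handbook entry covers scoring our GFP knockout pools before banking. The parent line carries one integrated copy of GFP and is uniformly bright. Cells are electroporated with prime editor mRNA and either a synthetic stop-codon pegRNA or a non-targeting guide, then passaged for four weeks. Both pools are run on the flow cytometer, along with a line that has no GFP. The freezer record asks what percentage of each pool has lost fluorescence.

1. Check the delivery method and date. While a nickase is being targeted to a reporter, it can lower protein without an edit or any fall in mRNA, so fresh transfections need a nickase-only control. These pools received mRNA four weeks ago. The editor has long since decayed, and the ordinary comparison is sound.
2. Gate on live single cells, because debris and dead cells can look dark, and doublets can hide a negative cell.
3. Set the negative gate with the GFP-free line, since it shows where autofluorescence ends. Keep that gate for both pools so that they are comparable.
4. Subtract the negative percentage in the non-targeting pool from that in the pegRNA pool. This allows for the few cells that lose expression spontaneously.
5. Record both percentages and their difference as lasting GFP loss, and bank the cells. No extra transfection is needed.
6. Sequence the target if a later project needs the exact allele, because an indel can darken a cell just as the intended stop does.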